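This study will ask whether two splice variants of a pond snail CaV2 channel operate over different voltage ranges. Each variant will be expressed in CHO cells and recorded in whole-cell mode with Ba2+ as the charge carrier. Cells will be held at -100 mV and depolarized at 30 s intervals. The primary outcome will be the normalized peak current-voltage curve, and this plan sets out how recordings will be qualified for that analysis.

The customary safeguard against one sweep affecting the next is a longer rest, but we will not rely on that alone. Trichoplax CaV2 in HEK-293T cells has stable Ca2+ currents, yet its Ba2+ peaks diminish across pulses even after 60 s at -100 mV. Normalization cannot repair a curve whose points have shrunk by different amounts. In that system, a 50 ms prepulse to -200 mV before every step abolishes the decline. It is not an established remedy for snail channels or CHO cells, so its use here will be conditional.

We will first repeat a +10 mV step for each variant and plot peak amplitude by pulse number. If both are stable, ordinary steps will supply the curves.

If either fades, we will compare that train with and without the prepulse, initially in a few cells to limit seal damage. A lower amplitude will not count as failure, because the stabilized Trichoplax current is itself smaller than its initial Ba2+ current without the prepulse. Provided the decline is removed, both variants will be recorded with the prepulse before every test step.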